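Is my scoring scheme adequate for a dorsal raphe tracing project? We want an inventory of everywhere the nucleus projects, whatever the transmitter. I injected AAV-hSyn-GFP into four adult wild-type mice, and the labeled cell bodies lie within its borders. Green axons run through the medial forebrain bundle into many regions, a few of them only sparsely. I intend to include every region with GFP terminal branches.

Labeling like yours arises when neurons of any type take up the virus and fill their axons with GFP. That mixture causes trouble when a Cre-dependent vector is supposed to mark only serotonin cells, because leak then makes serotonin transporter and serotonin co-staining necessary in each target. You want all the nucleus's outputs, so non-serotonergic axons rightly count. Go ahead as planned. Register sections to an atlas, score branching, varicose fibers as terminal fields, note smooth passing fibers separately, and show each mouse's injection site beside its results.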